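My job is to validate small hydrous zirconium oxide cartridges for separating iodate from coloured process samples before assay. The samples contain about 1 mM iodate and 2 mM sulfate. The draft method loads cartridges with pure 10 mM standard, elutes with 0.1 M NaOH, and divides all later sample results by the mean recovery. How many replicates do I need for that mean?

Before counting, I notice that the standard and the samples reach the solid in different solutions. If the loading solution affects how firmly something binds, a recovery factor won't transfer, and replication only makes the wrong factor more precise.

Here the standard should return roughly 85%, while the samples will probably return nearly everything bound. Dividing by 0.85 would inflate them by about 18%.

This oxide has no fixed percentage loss. The alkali-resistant iodate left by concentrated, pure loading largely vanishes with dilute, sulfate-bearing feed, perhaps because sulfate occupies the tight sites. I'll match the standard to the samples in iodate, sulfate, pH and volume, measure breakthrough to find the amount bound, and elute until release is negligible. I'll start with three cartridges over several cycles, keeping first-cycle results apart because they can be lower, and let that scatter set the final number.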